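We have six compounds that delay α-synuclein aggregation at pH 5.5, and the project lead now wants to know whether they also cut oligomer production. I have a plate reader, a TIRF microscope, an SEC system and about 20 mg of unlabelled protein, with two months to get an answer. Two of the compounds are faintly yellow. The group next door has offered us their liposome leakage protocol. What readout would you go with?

I'd separate the oligomers by SEC and quantify them with a total α-synuclein ELISA. This works with unlabelled protein and avoids interference from the yellow compounds. Oligomers will probably be around a percent of the protein or less, so UV alone may miss them.

Start with 20 µM freshly gel-filtered monomer and about 0.1% seeds at pH 5.5, without shaking, to favour secondary nucleation. Match the DMSO and follow ThT in parallel wells. Take 300 µL at 0.25, 0.5, 1, 1.5 and 2 times each condition's own half-time, since a fixed sampling time can make a delay look like a reduction. Six compounds plus vehicle, run three times, will use about 9 mg.

Pellet the fibrils at about 20,000 g for 20 minutes and inject the supernatant straight onto a Superdex 200 or similar. Collect the fractions ahead of the monomer in low-bind tubes, remembering that the monomer runs like a 50 to 60 kDa protein. Denature fractions and standards identically to expose buried epitopes, then dilute for the ELISA. Compare both the peak oligomer level and the area under the time course. Monomer-only and seed-only controls will reveal any carryover.

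Spend two weeks establishing a reproducible signal without compounds, four on the comparison and two on repeats. Early on, add each compound to finished fibrils with ThT, as an immediate drop suggests optical interference or dye displacement. The SEC monomer peak will independently confirm each delay.

SEC only captures oligomers that survive the column, so if the pilot shows nothing, try the supernatants in a sandwich ELISA with the same monoclonal for capture and detection. I'd save leakage for your best two compounds, with controls where compound is added just before reading, because both monomer and small molecules can disturb membranes. TIRF with amyloid dyes favours fibrillar species and would take too long to validate here.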